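When a signal requires both the event under study and something further, it misses every case in which only the further step fails.

Fungal geneticists estimate cell fusion by counting colonies that carry both parents' drug resistances. In species whose nuclei merge early, mutants blocked in that merger fuse normally but give few colonies, probably because the fused cells arrest or die.

Neuroscientists identify activated neurons by staining for c-fos. In mouse hunger neurons, an engineered Gs-coupled receptor can drive days of feeding with no detectable rise in this marker, for unknown reasons. In both fields, a process that works is scored as defective.

**Exercise**

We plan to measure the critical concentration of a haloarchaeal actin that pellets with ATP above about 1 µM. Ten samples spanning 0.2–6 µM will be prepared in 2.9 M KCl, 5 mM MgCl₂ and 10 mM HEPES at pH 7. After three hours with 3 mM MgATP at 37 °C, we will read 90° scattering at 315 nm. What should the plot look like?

**Solution**

Scattering demands particles that are optically conspicuous as well as assembled, so assembly can succeed without registering. Polymerisation corresponds to fusion or receptor signalling, and forming strong scatterers corresponds to colony growth or c-fos induction. A flat plot would falsely place the critical concentration above 6 µM.

The analogies only raise the possibility, but this actin is known to behave that way: expect a nearly flat plot unless a crowding agent is present. Crowding probably gathers short or unstable filaments into brighter bundles.

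Pilot 6 µM protein with and without 17.6% PEG 8000, confirming that ADP controls stay near background and that no salt crystallises. Then read the series in PEG at three hours, subtract PEG-containing blanks and fit the breakpoint. Expect roughly 1 µM, close to PEG-free pelleting, and report both values as apparent.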